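When does finding something in a sample show that it belongs there? Marine algae grown with selenite keep some on their surfaces after a plain saline wash. Once the cells are extracted, this coating is indistinguishable from selenite they took up, and the internal amount comes out too high.

A tsetse fly ground up for PCR presents a similar difficulty. DNA from parasites swallowed with a blood meal amplifies just as DNA from an established infection does, so too many flies are scored as infected. Both assays count passengers as residents.

**Worked case**

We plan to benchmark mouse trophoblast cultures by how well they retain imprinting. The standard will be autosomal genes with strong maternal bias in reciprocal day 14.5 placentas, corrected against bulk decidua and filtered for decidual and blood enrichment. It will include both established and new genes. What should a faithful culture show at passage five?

The standard comes from tissue extracted together with whatever sticks to it. Trophoblast corresponds to the algal interior or the true infection, and the passengers are maternal cells along the invasion front. They add maternal alleles in both crosses. If they provide 60% of a biallelic gene's transcripts, it reads 80% maternal.

A faithful culture should therefore keep established trophoblast imprints, but may express the new genes from both alleles, or hardly at all. We could discard a good culture for losing imprints that never existed.

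Subtracting decidua can balance the genome as a whole and still leave these genes wrong. The probable reason is that the interface layer travels with the placenta while making up little of the reference, so its genes show no decidual enrichment. Unlike a fly's abdomen, this interlocking layer cannot be reliably cut away. Score the cultures on validated trophoblast imprints alone. Locate the new transcripts by in situ hybridization, and add a gene to the standard only when freshly isolated trophoblast cells of verified fetal genotype show its bias.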